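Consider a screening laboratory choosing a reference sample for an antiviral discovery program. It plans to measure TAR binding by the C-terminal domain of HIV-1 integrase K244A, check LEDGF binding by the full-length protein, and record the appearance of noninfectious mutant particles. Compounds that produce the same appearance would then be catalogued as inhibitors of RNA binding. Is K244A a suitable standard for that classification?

Residue 244 lies in a part of integrase needed for binding both TAR and the host protein INI1. K244A impairs both interactions, and exchanging it for K264A/K266A or R269A/K273A solves nothing, as each loses the two about equally in the isolated domain. A compound that reproduces such a mutant's appearance has not thereby been shown to act on RNA binding.

A reference must be qualified against INI1 itself. LEDGF is an unreliable proxy, for W235E retains it while losing nearly all INI1 binding. The full-length candidate is compared with equal amounts of wild type, W235F and W235E in a triplicate INI1 pull-down at subsaturating input. The assay is working when wild type and W235F bind and W235E does not. A candidate that binds near wild type is then checked by immunoblot for INI1 incorporation into particles.

When both interactions are lost, assigning the phenotype to RNA requires independent evidence. The laboratory should therefore catalogue matching compounds by particle appearance alone, and assay each against both TAR and INI1 binding before naming its mechanism.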